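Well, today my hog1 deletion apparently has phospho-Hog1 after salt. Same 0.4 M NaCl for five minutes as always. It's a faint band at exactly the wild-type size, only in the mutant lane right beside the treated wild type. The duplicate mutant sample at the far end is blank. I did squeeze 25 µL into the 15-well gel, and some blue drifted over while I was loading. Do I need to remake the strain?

No, keep the strain. This is almost certainly spillover from the treated wild type. You saw sample drift, the band is in the adjacent lane, and the distant duplicate is blank. Salt gives such a strong phospho-Hog1 signal that a tiny amount of stray lysate will show, and a true deletion can't make full-length Hog1.

If you need a clean blot, rerun the same lysates with the ladder or a lane of sample buffer between wild type and mutant. Load 10 to 15 µL, since 25 µL is at or beyond capacity for many 15-well minigels, or use a 10-well gel if you need the volume. Rinse the wells, dispense slowly with a fresh gel-loading tip each time, and load the treated wild type last. I'd expect the band to disappear.

If it follows that one lysate to its new position, some wild type probably got into the tube or culture, so make a fresh extract from a single colony on selective medium. Only if the band appears in fresh preps would I check the strain by PCR, using both cassette junctions and a primer pair inside HOG1. A streak on 1 M NaCl is an easy companion test, as the deletion should fail to grow while wild type manages.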